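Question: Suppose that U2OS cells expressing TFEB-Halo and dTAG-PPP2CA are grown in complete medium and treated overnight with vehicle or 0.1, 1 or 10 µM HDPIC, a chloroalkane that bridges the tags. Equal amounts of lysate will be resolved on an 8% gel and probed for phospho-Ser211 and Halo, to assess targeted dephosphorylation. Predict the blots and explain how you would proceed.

Model answer: The design relies on a ligand altering its target's modification while leaving its quantity alone. Ligands need not be so inert. Whenever one reduces the amount of a protein, the signal from its modified forms can fall too, imitating the enzyme's work.

Here the ligand attaches to TFEB-Halo, so any loss of that fusion would make the Ser211 blot overstate phosphate removal. Whether loss occurs cannot be deduced from the design, but for this pairing it is known. Expect both blots to grow fainter with dose, without the faster migration that marks dephosphorylated TFEB. Destabilisation by covalent labelling and unfavourable geometry are possible, unconfirmed explanations.

I would quantify the whole Halo smear against a loading control, and phospho-signal against that smear. I would also treat matched lines carrying inactive H118Q or dTAG alone, since fading in all three attributes the loss to the compound.

PPP2CA itself dephosphorylates TFEB rapidly through a non-covalent bridge. I would thus keep it, exchange Halo for bromoTAG, and give 100 nM BDPIC for two hours, requiring a shift that appears only with compound and active enzyme.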